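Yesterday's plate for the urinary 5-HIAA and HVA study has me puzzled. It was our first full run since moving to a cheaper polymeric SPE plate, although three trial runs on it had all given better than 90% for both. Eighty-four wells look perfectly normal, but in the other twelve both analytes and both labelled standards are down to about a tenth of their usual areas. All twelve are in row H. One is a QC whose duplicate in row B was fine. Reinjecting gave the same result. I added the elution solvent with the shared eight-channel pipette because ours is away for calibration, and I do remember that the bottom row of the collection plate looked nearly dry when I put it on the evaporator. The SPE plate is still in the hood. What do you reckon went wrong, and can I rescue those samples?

The borrowed pipette's row H channel almost certainly delivered too little elution solvent, probably through a loose tip or leaking seal. Your analytes should still be on the sorbent, so the chances of rescue are good.

Put a fresh collection plate underneath and elute row H today with the full volume from a trusted single-channel pipette, then evaporate and reconstitute as usual. Protect it from light, since 5-HIAA degrades readily. The labelled standards should compensate for modest losses, so accept the results if their areas and the row H QC meet your criteria, and document the re-elution. Otherwise, re-extract fresh aliquots.

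Check the pipette by dispensing elution solvent from all eight channels, and flag it if faulty. If it delivers evenly, look for liquid held in row H, suggesting poor vacuum or pressure sealing.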